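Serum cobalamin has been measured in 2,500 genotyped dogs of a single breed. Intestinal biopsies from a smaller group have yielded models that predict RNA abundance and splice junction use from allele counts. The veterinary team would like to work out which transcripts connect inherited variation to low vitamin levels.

Suppose each copy of an allele diverts some RNA into a useless isoform, but cobalamin drops, by an amount a, only when both copies do so. With frequency q and random mating, the locus contributes variance a²q²(1−q²). A line fitted through allele counts has slope of size aq and explains 2a²q³(1−q). Dividing gives 2q/(1+q), so ordinary additive testing discards about four fifths of the signal at q = 0.1.

Thus RNA is best modelled by dosage and cobalamin by homozygosity, although one haplotype drives both. It follows that recessive GWAS scores can usefully accompany dosage weights in S-PrediXcan.

Run relationship-adjusted scans coded 0/1/2, 1/0/0 and 0/0/1, testing homozygote classes above 0.5% frequency. Select the smaller recessive P value at each variant, changing the effect's sign for 1/0/0. Where recessive peaks are higher, send those statistics, unthresholded, to S-PrediXcan and coloc.abf for expression and splicing. Accept Bonferroni-significant genes only when PP.H4 exceeds 0.8.

The substitution is approximate and little tested, and selecting codings exaggerates significance. Examine a quantile plot with the peaks excluded.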